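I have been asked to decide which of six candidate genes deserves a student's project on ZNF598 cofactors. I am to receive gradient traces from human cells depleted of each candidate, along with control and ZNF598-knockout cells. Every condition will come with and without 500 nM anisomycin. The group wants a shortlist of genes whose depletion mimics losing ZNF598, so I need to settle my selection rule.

Most people would start by picking the depletions that erase halfmers, and that was my first thought too. But the knockout itself can keep its halfmers under anisomycin. I could end up rejecting exactly the genes that mimic it best.

I need the response that the knockout actually changes. Anisomycin moves material from polysomes into 60S and 80S, and this depends at least partly on ZNF598. Splitting of collided ribosomes is the likely explanation, although runoff after repressed initiation could play a part.

For each condition, I will measure those three regions and take treated minus untreated. I will keep the signals on which control and knockout clearly differ, then look for candidates with a similarly reduced polysome drop and reduced 60S and 80S gains. Halfmers will be reported alongside, outside the ranking.

Resemblance will not establish a cofactor. I should repeat promising depletions in the knockout, and even an effect that disappears there could come from altered ribosome traffic upstream. I will shortlist on the suppressed shift and request that follow-up before anyone commits a student.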